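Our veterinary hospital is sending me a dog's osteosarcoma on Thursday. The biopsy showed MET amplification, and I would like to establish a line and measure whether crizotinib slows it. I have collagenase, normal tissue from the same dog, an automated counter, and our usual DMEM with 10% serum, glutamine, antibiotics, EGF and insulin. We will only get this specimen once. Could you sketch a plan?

Get recombinant hepatocyte growth factor (HGF) that is active on canine cells before Thursday. An amplified receptor may still need its ligand, which stroma can provide and your supplements may not replace. Without it, the culture could stall and look indifferent to crizotinib.

1. Plate most of the digest in your medium plus 250 ng/mL HGF, and maintain a small flask without it. The supporting evidence is thin, comes from mice and varies between labs, so that flask is your check.

2. Measure MET copies by qPCR in the tumor and early passages, relative to a reference gene and the normal tissue. A fall suggests overgrowth by other cells or amplicon loss.

3. Freeze stocks, then find the lowest HGF dose that maintains growth and copy number.

4. Run vehicle, HGF, 500 nM crizotinib and the combination for three days, including a non-amplified line.

5. Calculate log2(final count/starting count), pairing each drug well with vehicle at the same HGF dose. A pair whose control failed to grow cannot establish resistance.

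6. Confirm that HGF raises phospho-MET and crizotinib lowers it.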